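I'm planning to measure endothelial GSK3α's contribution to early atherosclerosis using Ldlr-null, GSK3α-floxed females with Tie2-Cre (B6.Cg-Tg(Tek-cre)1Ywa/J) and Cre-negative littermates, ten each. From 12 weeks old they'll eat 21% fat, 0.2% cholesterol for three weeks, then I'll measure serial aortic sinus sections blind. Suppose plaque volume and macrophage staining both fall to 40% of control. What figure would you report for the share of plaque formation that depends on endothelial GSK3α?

The arithmetic tempts me to say 60%, but I first need to ask what these sections measure. After only three weeks on this diet, sinus lesions will be small fatty streaks made mostly of macrophage foam cells. Plaque volume and macrophage staining are therefore largely the same signal. Both could fall because the endothelium recruits fewer monocytes, or because the monocytes themselves are fewer, enter less readily, or accumulate less lipid.

That makes me ask where the gene is actually deleted. Tie2-Cre is active in the embryonic endothelium that gives rise to blood stem cells, and the deletion is permanent. Most adult blood cells, including the monocytes that become plaque macrophages, will consequently lack GSK3α too. Cre-negative littermates retain it in both compartments, so they can't separate the two.

Could that be a minor contribution? It would be if few leukocytes recombined or the kinase were irrelevant to them, but recombination is extensive and GSK3α participates in macrophage inflammatory and lipid signalling. If endothelial GSK3α did nothing at all, a macrophage defect could plausibly bring both readouts down to 40%. Even reduced endothelial adhesion molecule staining wouldn't settle it, because that can follow reduced cytokine release from macrophages.

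I would therefore report no figure for the endothelial share. I'd report a 60% reduction in early plaque volume after combined endothelial and haematopoietic deletion of GSK3α. To isolate the endothelial effect, I'd use Cdh5-CreERT2 induced in adulthood, give the controls tamoxifen too, and confirm that blood leukocytes retain the gene. Alternatively, I'd transplant GSK3α-intact, Ldlr-null marrow into Cre-positive and Cre-negative recipients, confirming engraftment before starting the diet, with reciprocal transplants to test the blood cell contribution. The protection that persists with intact marrow would estimate the endothelial effect, although the two contributions needn't add up to 60%.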